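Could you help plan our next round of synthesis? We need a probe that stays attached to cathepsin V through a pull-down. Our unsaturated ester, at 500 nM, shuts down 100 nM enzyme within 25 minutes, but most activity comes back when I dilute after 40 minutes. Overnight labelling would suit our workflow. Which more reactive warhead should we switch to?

Hold off on synthesis, because your ester may already work. Such compounds can block an enzyme quickly and still need hours to bond irreversibly.

First, check that both components tolerate overnight incubation. Then incubate your mixture for 1 and 12 hours, each beside a vehicle sample aged identically. Dilute 100-fold into substrate and divide each final rate by its vehicle rate.

If recovery dwindles towards zero, confirm a stable adduct by mass spectrometry and try labelling overnight. If it is only partly down, extend the incubation. Change warheads if it remains high and steady.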